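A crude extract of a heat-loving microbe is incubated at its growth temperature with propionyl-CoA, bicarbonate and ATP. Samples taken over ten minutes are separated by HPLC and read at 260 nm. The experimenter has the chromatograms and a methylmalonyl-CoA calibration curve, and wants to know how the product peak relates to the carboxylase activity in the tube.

The peak records what was made minus what was lost. Hot extract can hydrolyze the thioester without any downstream metabolism. With constant production v and first-order loss constant k, the thioester concentration P follows

dP/dt = v − kP, so P = (v/k)(1 − exp(−kt)).

Dividing by total production, vt, gives the visible fraction, (1 − exp(−kt))/(kt). A one-minute half-life would leave about a seventh visible at ten minutes. Estimate k by following authentic methylmalonyl-CoA added to the hot extract.

If the loss is hydrolysis, the remainder, vt − P, is free methylmalonate. It keeps accumulating after P levels off, but is invisible at 260 nm. It is therefore the first thing to look for.

Repeat the incubation with NaH¹³CO₃, dry the stopped samples without hot acid, silylate with MTBSTFA and run GC-MS. At methylmalonate's retention time, the labeled signal is the m/z 290 area minus about 0.24 times the 289 area, with the exact factor taken from an unlabeled standard. A rise that requires ATP and propionyl-CoA demonstrates activity. A rate also needs calibrated recovery and an account of remaining thioester and downstream products.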